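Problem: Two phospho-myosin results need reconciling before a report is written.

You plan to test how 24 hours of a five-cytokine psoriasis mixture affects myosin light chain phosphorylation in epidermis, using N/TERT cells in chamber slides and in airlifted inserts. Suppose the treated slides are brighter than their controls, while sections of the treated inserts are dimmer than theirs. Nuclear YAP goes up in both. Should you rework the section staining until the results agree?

Cause: This pair of results arises because the two cultures respond in opposite directions. Psoriasis-like cytokines increase myosin light chain phosphorylation in keratinocyte monolayers and decrease it in reconstructed epidermis. Why they differ is unsettled. The cytokines may undo the differentiation that builds up phosphorylated myosin at tissue junctions.

YAP cannot break the tie, and neither can damaged junctions. Both changes occur in both cultures, and they persist in monolayers when myosin is inhibited. Moving the slide cultures onto soft gels still gives a rise.

Action: Keep the staining protocol, and measure the sections in their own right. Quantify mono- and diphosphorylated myosin light chain as background-subtracted intensity per field, comparing treated with untreated inserts. Expect the diphosphorylated form to trace cell borders in controls and to fade with cytokines, matching the difference between healthy and psoriatic skin. Record the YAP nucleus-to-cytoplasm ratio as a separate outcome.

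In the report, give the decrease as the epidermal response at 24 hours, and label the increase as the monolayer response.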